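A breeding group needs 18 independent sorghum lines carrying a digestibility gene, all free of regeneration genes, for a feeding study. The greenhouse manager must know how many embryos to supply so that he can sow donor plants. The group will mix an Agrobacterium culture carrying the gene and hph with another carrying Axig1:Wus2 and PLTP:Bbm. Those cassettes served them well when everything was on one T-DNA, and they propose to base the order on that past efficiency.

**1. Can the past efficiency set the order?**

No. Previously, each regenerating cell made its own WUS protein. Now the desired cells carry only the trait and must be stimulated by nearby cells that took up Wus2. Weak expression from Axig1 can leave the yield at zero, in which case no order is large enough.

**2. What must change before a calculation is meaningful?**

The group needs a morphogene vector in which the strong PLTP promoter drives Wus2 as well as Bbm. PLTP on Bbm alone seems inadequate. The evidence for blaming the promoter is thin, so including the old vector in a first batch is a useful check.

**3. How many embryos should be supplied after that change?**

Divide the events needed by the independent, morphogene-free events per embryo. At a planning rate of 10%, 18 ÷ 0.10 gives 180, and a twofold margin makes 360. This trait or genotype may yield less, so revise the order after early batches. Count events by junction PCR, because several plants can share one origin.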